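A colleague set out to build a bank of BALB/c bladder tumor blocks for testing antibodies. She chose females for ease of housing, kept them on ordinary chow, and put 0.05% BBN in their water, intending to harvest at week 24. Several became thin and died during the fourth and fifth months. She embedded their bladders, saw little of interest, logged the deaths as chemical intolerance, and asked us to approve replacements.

Replacements would probably die too. The likeliest cause is invasive urothelial carcinoma of the renal pelvis or ureter, which bladder blocks cannot reveal. On this regimen, expect it in nearly nine in ten evaluable BALB/c females by weeks 17–20, and bladder cancer in under a fifth. She should harvest the remaining mice near week 17 or promptly if older, sectioning both kidneys and whole ureters, including from casualties. That also tests an explanation resting on limited evidence. For bladder blocks, she should use C57BL/6 males. Feed must stay fixed, since it can alter tumor location.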